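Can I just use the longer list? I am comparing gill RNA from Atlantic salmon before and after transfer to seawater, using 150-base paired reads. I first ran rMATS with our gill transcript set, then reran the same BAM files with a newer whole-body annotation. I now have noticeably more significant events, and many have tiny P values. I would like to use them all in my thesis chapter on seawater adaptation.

Reporting them all could credit seawater with regulating splice forms that gills never produce. Your reads stayed the same, but rMATS gained templates from other organs' isoforms. That tends to add real events together with absent structures, so discarding all the newcomers would also be a mistake. Tiny P values cannot separate the two, because they show changing counts without proving that both paths exist.

Line up the two outputs by coordinates, remembering that the path labels may be reversed, and mark the newcomers. Then examine each path of every significant event on its own. A matching gill long read or independent gill evidence is best. Otherwise, combine freshwater and seawater samples and look for split reads over every defining junction. A cassette exon needs both inclusion junctions and the skipping junction. Don't rely on the summed inclusion count, which one junction can supply alone.

State what share of significant calls lacks support under each annotation, and how it shifts with minimum read count. This screen hasn't been validated, so test your main examples by RT-PCR.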